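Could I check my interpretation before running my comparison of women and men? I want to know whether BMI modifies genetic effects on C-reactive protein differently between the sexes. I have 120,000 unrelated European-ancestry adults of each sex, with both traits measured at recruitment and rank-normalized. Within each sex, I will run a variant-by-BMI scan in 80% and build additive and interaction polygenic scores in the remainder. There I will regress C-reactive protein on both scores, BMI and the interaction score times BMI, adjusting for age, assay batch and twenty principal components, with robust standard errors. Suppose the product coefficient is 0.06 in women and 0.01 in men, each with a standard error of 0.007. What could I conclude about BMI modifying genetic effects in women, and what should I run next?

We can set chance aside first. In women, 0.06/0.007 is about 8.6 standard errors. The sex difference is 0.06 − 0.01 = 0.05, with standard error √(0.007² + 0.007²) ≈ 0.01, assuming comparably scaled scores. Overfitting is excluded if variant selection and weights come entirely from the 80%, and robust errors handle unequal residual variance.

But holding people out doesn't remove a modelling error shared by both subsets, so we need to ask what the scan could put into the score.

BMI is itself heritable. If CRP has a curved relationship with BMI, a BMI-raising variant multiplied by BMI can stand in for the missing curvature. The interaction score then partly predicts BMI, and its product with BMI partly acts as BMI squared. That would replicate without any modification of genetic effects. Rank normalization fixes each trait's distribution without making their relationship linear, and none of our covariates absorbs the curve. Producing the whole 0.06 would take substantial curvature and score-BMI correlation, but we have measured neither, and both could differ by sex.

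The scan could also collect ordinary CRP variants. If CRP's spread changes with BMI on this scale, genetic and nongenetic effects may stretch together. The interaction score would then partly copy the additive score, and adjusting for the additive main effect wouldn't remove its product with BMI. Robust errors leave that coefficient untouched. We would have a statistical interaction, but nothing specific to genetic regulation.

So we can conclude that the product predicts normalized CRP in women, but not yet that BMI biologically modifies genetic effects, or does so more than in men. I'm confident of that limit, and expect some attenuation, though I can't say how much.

Would repairing the model's shape tell us which trait is the modifier? Both were measured at recruitment, so CRP might instead modify genetic effects on BMI. BMI would then contain a term g × CRP, where g is a genetic value. Our scan would collect g's variants, and the score times BMI would contain roughly g² × CRP. Since g² is never negative, that predicts CRP by construction, in held-out people too. A spline would leave the outcome inside our predictor.

We need a stand-in for BMI that cannot carry that term, and a score built from genotypes provides one. Within each sex, let's run an additive BMI scan in the 80%, then test the interaction score times the BMI score in the remainder. We'll retain the score main effects and measured BMI, fitted flexibly. Then we'll swap the traits and repeat everything, correcting for both directions.

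These scores capture only part of each trait, so we should check their predictive strength before trusting a null. A signal only with BMI as modifier would support that direction without proving causation. I can't predict which direction will hold, and the sex comparison should wait for it.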